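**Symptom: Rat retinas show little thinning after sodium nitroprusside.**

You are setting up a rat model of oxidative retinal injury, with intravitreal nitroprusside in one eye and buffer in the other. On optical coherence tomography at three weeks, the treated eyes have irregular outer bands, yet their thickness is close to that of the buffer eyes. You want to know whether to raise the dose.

**Possible cause:** Both retinas may have thinned, which a comparison between sides cannot reveal. Nitroprusside at damaging doses can injure the opposite eye in ground squirrels. Support for this is limited, so treat it as a possibility to test in rats.

**Check:** Hold the dose steady. Have a masked reader inspect the buffer eyes for patchy lesions, using any preinjection scans or matched unexposed rats as references.

**Fix:** In the next cohort, randomly assign some rats to buffer in both eyes, and scan every eye before injection. Remeasure several registered locations once early distortion has settled, and calculate 1 − later thickness/starting thickness per eye. Subtract the buffer-only rats' mean loss from the mean in nitroprusside eyes, using one value per rat. Do likewise for the dosed rats' buffer eyes, and count how many are affected. Excess loss on both sides means that the original comparison was hiding damage.

**If no references are available:** Report only the difference between eyes, and state that it may underestimate the drug's effect.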